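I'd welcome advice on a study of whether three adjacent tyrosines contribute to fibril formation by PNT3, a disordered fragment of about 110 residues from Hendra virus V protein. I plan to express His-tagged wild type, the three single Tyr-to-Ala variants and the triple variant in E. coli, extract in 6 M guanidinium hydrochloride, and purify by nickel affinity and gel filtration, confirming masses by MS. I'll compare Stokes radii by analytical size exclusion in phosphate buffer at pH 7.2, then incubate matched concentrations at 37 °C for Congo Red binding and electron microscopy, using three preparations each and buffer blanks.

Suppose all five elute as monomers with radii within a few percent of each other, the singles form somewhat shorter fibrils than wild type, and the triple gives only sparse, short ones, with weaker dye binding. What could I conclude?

If I imagine this conclusion turning out wrong despite correct masses and clean blanks, my first suspect is what the alanines add. Three in a row might favour a helix that reshapes the chain and hinders assembly. But three residues make less than one helical turn, and a stable helix is unlikely in an otherwise disordered sequence. Radii within a few percent argue against substantial compaction. Size exclusion could miss a transient local helix, but the single variants, which have no new alanine run, already shift in the same direction. Loss of the tyrosines explains the series more simply.

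Next I work back to concentration matching, because removing tyrosines lowers absorbance at 280 nm. Using the wild-type extinction coefficient throughout would underestimate the variants' concentrations, so I would load too much of them. That should favour their assembly, making it a poor explanation for the defect. Sequence-specific coefficients take care of it.

Finally, I wonder whether Congo Red might simply bind less well to fibrils with fewer aromatic residues. It might, so I wouldn't convert the signal directly into fibril mass. But altered dye affinity cannot make fibrils short and sparse under the electron microscope, and the two independent readouts agree.

I would conclude that the three tyrosines contribute to PNT3 fibril formation under these conditions, without appreciably changing the monomer's overall dimensions. No single one is essential, their contributions appear cumulative or partly redundant, and removing all three strongly impairs assembly without abolishing it, so other parts of the sequence can support some fibril formation. The shorter fibrils are consistent with poorer elongation, although length also reflects nucleation and breakage. To take the mechanism further, I would use seeded growth to test elongation, and phenylalanine and leucine variants to separate aromaticity from hydrophobic bulk.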